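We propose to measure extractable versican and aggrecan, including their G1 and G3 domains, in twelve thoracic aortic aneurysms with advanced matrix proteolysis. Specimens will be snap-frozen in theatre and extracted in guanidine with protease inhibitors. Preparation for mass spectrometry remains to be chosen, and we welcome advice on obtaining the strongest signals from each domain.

Degradation after surgery is the customary concern, but immediate freezing and inhibitors address it.

What matters more is that your targets will already be in chemically different pieces. A purification tuned to one kind of piece can discard another, much as bead cleanup of DNA keeps long strands while short ones are poured away. The natural choice here, high-salt DEAE fractionation, favours glycosaminoglycan-bearing molecules. Cleaved G1 without chains elutes earlier, and you would underestimate it.

In aneurysmal aorta the modest enrichment, about threefold across proteoglycans, fails to cover that loss. G1 peptides come out weaker than in the original extract, whereas G3 tends to strengthen. I recommend splitting each dialysed extract. Measure total G1 in the unfractionated portion. Run the remainder on DEAE, and test G3 alongside G1 in the 650–900 mM NaCl peak for chain-bearing forms. Digest both portions identically and tabulate results by domain, because one value per protein could mask both shifts.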